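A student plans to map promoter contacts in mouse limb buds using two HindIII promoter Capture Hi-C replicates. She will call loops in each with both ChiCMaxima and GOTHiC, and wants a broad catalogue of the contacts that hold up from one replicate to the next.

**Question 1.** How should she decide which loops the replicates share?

**Answer.** She should pair calls from the same bait that lie near each other, beginning with a 20 kb limit. Peaks frequently recur a few fragments away, so insisting on identical pairs undercounts shared loops. She should measure each call's distance to its nearest counterpart and report agreement by fragment ID, within 2.5 kb and within 20 kb.

**Question 2.** Should she favour whichever caller agrees more?

**Answer.** That alone is a poor guide. GOTHiC repeats about half its calls exactly and ChiCMaxima under a tenth, yet GOTHiC's can coincide less with active chromatin. A window only partly closes the gap.

**Question 3.** How should she set the final limit?

**Answer.** Results vary by lab, so she should shuffle one replicate, conserving calls per bait and their distance distribution, and compare the share of exact-match failures rescued in real and shuffled data. Similar shares favour exact matching. If real rescue is much higher, she should shrink the 20 kb limit, which blurs neighbouring enhancers, to the smallest that preserves most of the benefit.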